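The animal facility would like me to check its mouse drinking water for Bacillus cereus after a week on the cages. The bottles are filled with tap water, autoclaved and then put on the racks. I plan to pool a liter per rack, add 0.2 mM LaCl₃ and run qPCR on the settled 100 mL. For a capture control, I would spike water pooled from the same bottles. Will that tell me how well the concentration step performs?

I need the control to behave like the samples. With lanthanum, that can go wrong when someone validates in autoclaved tap water and then tests water that was never autoclaved. Good capture in the control can then conceal samples with no enrichment at all, and it makes sense to try the untreated water with and without sodium bicarbonate.

Here, though, the mice drink autoclaved water. My samples and controls will have been through the same cycle and spent the same week on the racks, so nothing is standing in for anything else. Water straight from the faucet plays no part in the question.

I'll spike duplicate control liters with about 10⁶ CFU each, add the lanthanum and mix for 20 minutes. After an hour of settling, I'll take off 900 mL, homogenize what is left and assay DNA from both phases. Weighting each concentration by its volume will show what fraction of the measured target sits in the floc. I'll keep the lanthanum-only protocol and use the control as planned.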